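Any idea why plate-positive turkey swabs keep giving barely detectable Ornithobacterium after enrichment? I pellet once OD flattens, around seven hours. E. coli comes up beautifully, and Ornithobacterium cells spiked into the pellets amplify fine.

Most likely you are harvesting an E. coli-dominated broth before Ornithobacterium has had time to grow. The seven-hour plateau reflects the fast growers, whereas Ornithobacterium usually needs 24 to 48 hours. Some slower respiratory bacteria keep increasing after total growth levels off. Ornithobacterium may or may not, so first follow a few plate-positive swabs in your current broth by qPCR at 0, 7, 10, 14, 18, 24 and 48 hours, and harvest where its signal peaks.

If it stays low, try BHI with 5% serum, plus gentamicin and polymyxin B at 5 µg/mL each, at 37 °C in 5 to 10% CO2. Those concentrations come from the usual selective blood agar, and some strains are susceptible, so check your own isolates first. Keep a separate antibiotic-free portion if you also want E. coli.

Your spike argues against extraction failure or inhibition, provided it was a modest dose. That leaves suppression by E. coli, or a broth or atmosphere that doesn't support Ornithobacterium. To distinguish them, inoculate a low dose of a recent isolate alone and with E. coli, in both the current and selective broths, and run qPCR at 0, 7, 24 and 48 hours. Growth alone but not in the mixture means competition, while failure in both points to the culture conditions. Confirm with real swabs, which can behave differently from pure cultures.

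If you only need detection, extract directly from the swab eluate, which may well beat your enrichment. Otherwise, fall back on PCR of a sweep from a 48-hour blood agar plate, since you know plating works, taking care to include the pinpoint colonies.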